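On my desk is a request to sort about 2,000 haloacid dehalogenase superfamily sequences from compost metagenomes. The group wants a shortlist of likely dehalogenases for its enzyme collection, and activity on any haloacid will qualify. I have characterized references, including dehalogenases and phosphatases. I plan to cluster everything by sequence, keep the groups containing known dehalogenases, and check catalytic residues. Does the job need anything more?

I would need more if I had to say which dehalogenases cleave fluoroacetate. Those do not occupy their own clade, their pocket sizes in substrate-free simulations do not set them apart, and a matching active site can be insufficient. That job would call for testing a whole-sequence classifier against nearest-homolog ranking.

Here, though, any haloacid counts. I only have to distinguish likely dehalogenases from the phosphatases and other members of the superfamily. Clustering plus a catalytic-residue check suits that purpose, and most candidates selected this way do dehalogenate.

I'll remove fragments, cluster the remaining sequences together with the references, and align the groups that contain characterized dehalogenases. Then I'll check for the aspartate nucleophile and the other catalytic residues conserved in those references, dropping sequences that lack them. Taking representatives from each surviving cluster will keep the collection varied, and chloride release from chloroacetate will make a convenient routine confirmation.

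I'm going ahead as planned and labelling the shortlist as likely haloacid dehalogenases.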